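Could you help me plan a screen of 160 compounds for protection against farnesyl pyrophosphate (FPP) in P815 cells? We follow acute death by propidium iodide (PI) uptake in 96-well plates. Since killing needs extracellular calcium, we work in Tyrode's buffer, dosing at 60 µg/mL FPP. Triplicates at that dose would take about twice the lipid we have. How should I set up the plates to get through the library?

Change the order of addition before cutting replicates. Give the cells FPP in calcium-free saline, then start the killing with calcium. FPP can precipitate in Tyrode's, even when the stock is calcium-free, so some of your dose probably never reaches the cells. With calcium added last, expect detectable death at around 9–12 µg/mL instead of 30–60 µg/mL.

1. Wash the cells twice with calcium-free PBS and suspend them in 0.9% NaCl with about 2.5 µg/mL PI.
2. Dispense 100,000 cells in 80 µL per well, and incubate with compounds for 20–30 minutes.
3. Measure baseline fluorescence near 531 nm excitation and 632 nm emission.
4. Mix in 20 µL of 5× FPP prepared in saline.
5. Leave every well for the same 10 minutes without calcium. The signal should not rise.
6. Mix in 2 µL of 100 mM CaCl₂ to reach 2 mM.
7. Read at once and about every 30 seconds for 60 minutes, then divide each trace by its baseline.

Run a pilot at 6, 9, 12, 18 and 30 µg/mL, because the response is steep. Allow roughly 50 minutes for a signal at 9 µg/mL and 20 minutes at 12 µg/mL. Screen at the lowest reproducible dose, probably 12–30 µg/mL, which should fit your supply.

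Include FPP-only and calcium-only wells, which should exclude PI, and use 100 µM triphenylphosphine oxide as a protective control. Keep potassium at about 5 mM or less, since high levels delay or block death. Magnesium cannot substitute for calcium. Check that hits are not merely calcium chelators.

The explanation for the saving is unproven, because saline and Tyrode's also differ in magnesium, potassium, glucose and pH buffering. Try both orders in saline and look for precipitate under the microscope. If you later want potency relevant to tissue, keep calcium present throughout.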